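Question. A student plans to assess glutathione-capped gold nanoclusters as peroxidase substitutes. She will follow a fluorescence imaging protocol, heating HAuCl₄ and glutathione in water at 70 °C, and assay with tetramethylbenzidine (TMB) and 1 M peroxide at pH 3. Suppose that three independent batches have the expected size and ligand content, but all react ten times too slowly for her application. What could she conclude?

Model answer. She would be judging a material by a single preparation, designed with another use in mind. Such a preparation may sit far from the best conditions for the property now being tested. Repeating it reproduces any handicap, and confirming composition does not establish performance.

Her imaging protocol grows the clusters at their natural pH of about 2, which happens to give weak catalysts. She could conclude that this recipe is inadequate, but rejecting glutathione-capped gold altogether might discard a usable material.

Growth at about pH 10 gives roughly 30 times the activity, potentially enough to cover her shortfall, while size and ligand content barely change. The reason may lie in gold oxidation state or ligand bonding, but remains unproven. She should add seven equivalents of NaOH per gold before heating, confirm about pH 10, and heat at 70 °C for 24 hours. After purification, she should compare both kinds of cluster at equal gold concentration, using initial slopes at 652 nm minus a cluster-free blank, with the assay still at pH 3.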